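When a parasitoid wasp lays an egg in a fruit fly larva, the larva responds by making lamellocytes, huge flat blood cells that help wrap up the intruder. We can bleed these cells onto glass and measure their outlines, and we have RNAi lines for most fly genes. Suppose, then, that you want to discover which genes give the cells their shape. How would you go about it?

Most of you would pick a marker driver such as atilla-Gal4 and test the setup by knocking down WAVE. You would see normal cells and learn very little, for two separate reasons.

Consider the driver. The marker comes on when differentiation is already under way, and the whole process takes only about two days. Protein made beforehand may carry the cell through. So use Tep4-Gal4. Yes, you learned it as a progenitor driver, but it is active in lamellocytes as well, and more strongly than atilla-Gal4.

Now consider the control. WAVE and Arp2/3 shape plasmatocytes, yet lamellocytes look fine after their knockdown. Silence frl, Rac2 or Cdc42 instead, and the discs become stars. That tells you your screen can detect something.

How firm is all this? The drivers were ranked by reporter brightness, and the head start is a reasonable but untested explanation. So stain for your protein. You want it largely absent from lamellocytes and still present in the plasmatocytes next door, which gives you a control on every coverslip.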